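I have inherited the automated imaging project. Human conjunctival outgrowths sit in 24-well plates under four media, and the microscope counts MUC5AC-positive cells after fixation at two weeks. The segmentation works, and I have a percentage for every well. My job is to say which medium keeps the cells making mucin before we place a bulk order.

My counts could include cells holding old mucin. Outgrowths can stain, and even secrete, with MUC5AC transcript undetectable and full-size protein almost gone. I therefore need unfixed sister wells on days 7 and 14, plus each donor's freshly isolated epithelium. I'll compare MUC5AC mRNA by RT-qPCR and the blot smear from about 500 kDa upward with those fresh cells. I'll also track stored and released mucin per unit of cell protein, over equal collection periods. A medium qualifies only if all four hold up, however bright its wells look.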